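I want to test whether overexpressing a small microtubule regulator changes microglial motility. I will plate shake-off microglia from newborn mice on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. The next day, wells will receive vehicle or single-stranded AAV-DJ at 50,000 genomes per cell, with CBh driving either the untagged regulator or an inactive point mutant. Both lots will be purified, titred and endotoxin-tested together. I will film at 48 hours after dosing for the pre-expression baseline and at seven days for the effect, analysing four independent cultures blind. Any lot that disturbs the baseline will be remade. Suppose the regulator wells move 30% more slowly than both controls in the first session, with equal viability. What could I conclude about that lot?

Microglia respond readily to contaminants, so a bad preparation could slow them without killing them. These lots were purified, titred and endotoxin-tested together, though, and the mutant wells received the same capsid at the same nominal dose yet move like vehicle wells. That argues against a general response to AAV and makes contamination less likely, without excluding something peculiar to one lot. Serum, coating and CSF-1 are shared, and blind analysis of four cultures makes a scoring quirk unlikely.

The lots also differ by design, since only one encodes an active regulator. Can I be sure that it is absent at 48 hours? Single-stranded AAV must reach the nucleus, uncoat and become double-stranded, which helps explain why expression can take a week or more to peak. But onset comes much earlier, often within a day or two in culture. With 50,000 genomes offered per cell, even one in ten thousand becoming active would give about five templates. CBh is a strong constitutive promoter, and a small protein can accumulate within hours of transcription starting. Microglia can be difficult to transduce, and labs report mixed results with AAV-DJ at two days, but I cannot rely on poor transduction to keep expression at zero.

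Nor must the protein reach its final level to matter. A regulator acting at microtubule ends can work at concentrations far below that of tubulin, and microtubules turn over in minutes. Early expression would therefore give exactly this pattern, with slower regulator wells, normal mutant wells and equal viability. If I remade the lot, a good replacement would fail the same test, and I might eventually select a weak preparation because it left the baseline alone. Normalizing day seven to this session could also erase a real effect.

I could not conclude that the lot is faulty. Early regulator activity is my leading explanation, though it remains unproven. I would keep the lot and treat 48 hours as an early treatment time point, filming the true baseline before dosing and measuring regulator protein against vehicle in parallel wells at 48 hours.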